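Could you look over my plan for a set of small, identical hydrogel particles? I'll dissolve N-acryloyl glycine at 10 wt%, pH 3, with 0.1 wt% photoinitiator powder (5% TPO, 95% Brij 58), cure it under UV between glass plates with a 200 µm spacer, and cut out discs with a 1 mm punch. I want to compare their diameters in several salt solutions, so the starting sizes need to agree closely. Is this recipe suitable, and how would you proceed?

Your recipe suits the job. I would question that amount of powder if you were forming particles as droplets in oil. With 25 wt% monomer in a coaxial glass device, it produces a size coefficient of variation of more than 50%, plausibly because the surfactant destabilizes dripping, and you would drop to 0.001 wt%. But you are curing a film and cutting it afterward. The spacer fixes the thickness and the punch fixes the diameter, so droplet breakup never enters into it.

Here is how I would proceed.

1. For 5 g of solution, use 0.5 g of monomer and 5 mg of powder, adjust to pH 3 and make up the mass with water. Keep it out of the light. At your monomer concentration, bringing the powder up to 0.1 wt% cuts a film's gel time roughly in half, so it is worth having.

2. Clamp the plates evenly on the spacer and fill the gap without trapping bubbles, which would leave holes in the discs.

3. Illuminate the whole sheet evenly for your normal film exposure. Check that it has set throughout, and continue if any part is still liquid.

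4. Punch all the discs at the same stage of hydration, cutting straight down and avoiding the sheet's edges. Keep the sheet covered between cuts so that it doesn't dry.

5. Wash the discs to remove leftover monomer and surfactant, and let them reach a steady size in a common starting solution.

6. Image each disc lying flat against a calibrated scale, and discard any torn ones. Transfer the rest to the salt solutions, wait until their sizes stop changing, and divide each final diameter by its starting value.

Lowering the initiator would only cost you time here. Go ahead with 0.1 wt% as you planned.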